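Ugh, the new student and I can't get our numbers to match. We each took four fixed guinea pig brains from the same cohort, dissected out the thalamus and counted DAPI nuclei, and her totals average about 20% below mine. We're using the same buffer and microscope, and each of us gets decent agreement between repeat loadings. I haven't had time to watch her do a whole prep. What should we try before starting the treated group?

I'd suspect dissection boundaries first, since the thalamus is easy to trim differently, followed by nuclei lost during homogenization. Repeat loadings only test the final step, and with four brains each, some of the gap could be animal variation.

Start by comparing tissue weights and blindly counting each other's stored suspensions, which should take an afternoon.

- If her pieces are lighter but nuclei per milligram match, it's dissection. Agree on atlas landmarks, including whether the geniculates, reticular nucleus and habenula stay in, and photograph the cuts.
- If weights match and you both find her suspensions low, it's the prep. Clumps mean too little grinding, and fragments mean too much. Standardize the endpoint, pool the homogenizer rinses, and measure the final volume.
- If you disagree on the same tube, it's sampling or counting. Mix immediately before pipetting, count one field together, and compare edge rules, dilutions and spreadsheets.

Then halve two or three spare brains and take one side each, alternating sides. Watch her do one whole prep, since your own higher numbers aren't necessarily the right ones. I'd go ahead once you agree within about 5 to 10% with no consistent direction.

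If the gap persists, have one person do all dissections and preps. Either way, run coded treated and control brains together, balanced across operators, or this difference could pass for a treatment effect.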